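Photolabelling finds where a drug binds by attaching a light-activated analogue to its target. Sites are commonly accepted only if excess drug prevents labelling. With weak, greasy drugs, a real site can fail, possibly because the analogue binds more tightly. Any compulsory test modelled on typical cases risks erasing the atypical ones.

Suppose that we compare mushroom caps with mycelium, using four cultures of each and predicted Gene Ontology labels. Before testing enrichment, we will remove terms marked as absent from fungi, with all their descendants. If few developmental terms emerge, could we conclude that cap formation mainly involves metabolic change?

Here too, candidates must pass a fixed test before anyone examines them. Acceptable ancestry substitutes for drug protection, and a fungal process filed under an animal heading would be the missed site. Development could therefore look less important than it is.

The conclusion must wait. In plants, such pruning deletes real biology, because some curated terms descend from forbidden ones. For fungi this is a suspicion, so list the experimentally supported fungal annotations that pruning removes. Build the allowed set upward from experimental annotations across fungi, adding fungus-only terms and all ancestors. Judge each constraint conflict on its evidence. Then replace predictions outside the set with their most specific allowed ancestors, treat these as hypotheses, and repeat the enrichment.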